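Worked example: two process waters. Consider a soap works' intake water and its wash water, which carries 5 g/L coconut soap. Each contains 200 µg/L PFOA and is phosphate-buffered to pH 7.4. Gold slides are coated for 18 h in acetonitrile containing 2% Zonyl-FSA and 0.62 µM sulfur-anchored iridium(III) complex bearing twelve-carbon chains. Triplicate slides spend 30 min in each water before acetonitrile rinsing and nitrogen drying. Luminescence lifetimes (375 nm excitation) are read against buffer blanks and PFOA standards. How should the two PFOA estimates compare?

Picture an iridium complex on your slide. After 18 hours it is anchored to gold through sulfur, with its twelve-carbon chains among Zonyl molecules that are held only by noncovalent contacts. Its lifetime reports its surroundings, including how easily oxygen reaches it. PFOA registers by disturbing those surroundings, so anything else that disturbs them can register too.

In intake water, it spends 30 minutes with about 0.5 µM PFOA. Metal ions or stray fatty acids at around 1 mg/L could conceivably interfere, but they would have to rival PFOA's effect and leave a change that survives rinsing. Phosphate at pH 7.4 limits many free quenching metals, and a few micromolar fatty acid is too dilute to act as a detergent and lacks PFOA's affinity for fluorinated material. I would expect little error there.

The wash water is very different. Five grams per litre of coconut soap is roughly 20 mM, some 40,000 molecules for each PFOA. At this pH, it forms fatty acid and soap aggregates. Within minutes, the complex is likely to have soap tails packing against its own similar chains, while the aggregates draw Zonyl away and take up some PFOA. Even a thousandfold preference for PFOA would not protect it. The acetonitrile rinse may remove much of the soap, but cannot restore lost Zonyl. The complex can therefore reach the reader still anchored and glowing, but in a coating that your blanks and standards no longer represent.

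The estimates are unlikely to agree. Intake water should read near 200 µg/L, while the wash-water result will be dominated by soap, most likely falsely high or off scale because coating disruption resembles the PFOA response. Confirm the direction with PFOA-free soap at 5 g/L, alongside a spiked portion. For the actual concentration, separate PFOA from the soap and use isotope-dilution LC–MS/MS, since dilution alone leaves their ratio unchanged.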